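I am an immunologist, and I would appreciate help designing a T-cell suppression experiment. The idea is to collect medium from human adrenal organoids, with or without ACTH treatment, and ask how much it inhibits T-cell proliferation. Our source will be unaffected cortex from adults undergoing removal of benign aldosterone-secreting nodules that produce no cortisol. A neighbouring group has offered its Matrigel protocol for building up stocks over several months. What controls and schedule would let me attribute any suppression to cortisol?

The biggest decision comes before the T cells: grow the adrenal cells in suspension. Your neighbours' protocol leaves adult human cortical cells growing adherently, and passaging then loses most of them. Weak suppression could simply reflect having few cortisol producers left. Matrix-free cultures self-assemble into organoids that survive splitting and answer ACTH with increased cortisol.

First, prepare low-adhesion 24-well plates by applying 1.6% Pluronic F-127 in PBS for 2 hours at room temperature and washing twice with PBS. Dispense 30,000 dissociated cells into each well, using organoid medium supplemented with WNT3A, R-spondin1, EGF and FGFs 2, 7 and 10. Replace it at three-day intervals for up to ten days.

Next, shorten the calendar. Stocks build quickly for about three passages, after which growth slows considerably.

Finally, divide each donor's organoids between ACTH and vehicle, and measure cortisol in the harvested medium. Give the T cells that medium with and without a glucocorticoid receptor antagonist, alongside cell-free medium controls with and without ACTH. Arrange to collect and freeze all the conditioned medium by passage three.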